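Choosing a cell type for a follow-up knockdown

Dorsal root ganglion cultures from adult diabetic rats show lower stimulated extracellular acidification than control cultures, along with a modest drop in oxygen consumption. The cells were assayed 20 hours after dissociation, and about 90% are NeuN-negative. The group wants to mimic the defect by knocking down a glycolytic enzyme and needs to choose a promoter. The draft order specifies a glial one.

These are adult cells cultured for only one night, so the few neurons dwarf their neighbors. Picking glia because they are numerous and reputedly glycolytic could target the wrong population. Expect even acidification to be mostly neuronal. Support for that expectation is limited, so check it before ordering.

Seed extra wells from both groups on bare plastic. Soon afterward, wash them repeatedly with medium, which dislodges most neurons and leaves the firmly attached cells. Run them the next day beside untouched wells, using identical injections. Stain with NeuN and DAPI to verify that plenty of non-neuronal cells remain, because an empty well is also quiet.

For each background-corrected readout, basal and stimulated, calculate the non-neuronal share as (washed rate / mixed rate) × (mixed-well non-neuronal count / washed-well non-neuronal count).

If these cells contribute too little to explain the deficit, and neuronal proportions match between groups, the data favor a neuronal promoter without any purification. Otherwise, enrich the neurons before deciding. Satellite glia may leave with the neurons, so this control cannot fully exclude them.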